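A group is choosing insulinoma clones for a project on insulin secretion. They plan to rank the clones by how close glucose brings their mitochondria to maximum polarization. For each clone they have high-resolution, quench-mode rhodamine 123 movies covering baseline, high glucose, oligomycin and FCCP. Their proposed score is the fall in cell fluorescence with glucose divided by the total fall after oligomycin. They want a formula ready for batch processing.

Mitochondria emit at least ten times more light than the cytosol in these recordings. Write whole-cell fluorescence as W = M + C. Then ΔW = ΔM + ΔC, which reports cytosolic dye only if ΔM = 0.

Let glucose lower C by g, and oligomycin lower it by a further h. The intended score is g/(g + h). However, oligomycin can also dim mitochondria by an amount d without changing potential, giving g/(g + h + d). With M = 10C, just 5% dimming makes d half the cytosolic signal. A fully polarized clone could therefore rank poorly, and normalization cannot cancel d.

To isolate C, use nuclear dye. Spatially high-pass filter each movie, project its maximum over time, and select nuclear regions untouched by mitochondria. Measure them in unfiltered, background-subtracted frames and divide by baseline to obtain N, which should rise with FCCP. Then:

Score = (1 − N_glucose)/(1 − N_oligomycin).

Track filtered mitochondrial fluorescence too, since a fall with constant N exposes d. Scores remain semiquantitative and depend on mitochondrial content and starting potential, so confirm the shortlist with calibrated, nonquenching TMRM.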